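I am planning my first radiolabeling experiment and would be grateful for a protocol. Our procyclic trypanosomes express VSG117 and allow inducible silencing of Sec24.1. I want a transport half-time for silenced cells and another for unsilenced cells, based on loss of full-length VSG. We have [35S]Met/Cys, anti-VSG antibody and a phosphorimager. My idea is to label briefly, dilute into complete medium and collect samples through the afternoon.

Loss of a labeled precursor reports transport cleanly only once labeled precursor has stopped appearing. In your kind of line, the VSG signal grows for about half an hour after simple dilution. That growth conceals the first losses of full-length protein, so your plan would overestimate the half-time.

The likeliest explanation is that translation goes on using label. The supply could be leftover labeled aminoacyl-tRNA or free labeled Met/Cys, with the free amino acids better suited to the timing, since charged tRNA normally turns over in seconds. Starting the chase with cycloheximide uncovers the early loss and gives curves you can fit.

1. Wash silenced and unsilenced cells, resuspend each at 10⁸/mL in Met/Cys-free medium, and hold them at 27°C for 15 minutes.
2. Meanwhile, warm complete medium containing cycloheximide. A final concentration of 10–100 µg/mL is conventional. Use one batch for both cultures so that drug exposure is matched.
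3. Label for 15 minutes at 200 µCi/mL.
4. Add one volume of cells to nine volumes of the prepared medium, and take the zero sample immediately.
5. Sample again at 10, 20, 30 and 60 minutes, then hourly to four hours. Chill each sample and separate cells from medium.
6. Lyse the cells, immunoprecipitate VSG from both fractions, run gels, and quantify the full-length protein and released fragment.
7. Add the cell and medium signals at each early time. The sum should not increase. If it does, revisit the dose before fitting anything.
8. Express full-length signal as a fraction of its starting value. For an exponential decline, plot the natural logarithm of that fraction against time. The slope is −k, and the half-time is 0.693/k.

Put cycloheximide in both chases from your very first run.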